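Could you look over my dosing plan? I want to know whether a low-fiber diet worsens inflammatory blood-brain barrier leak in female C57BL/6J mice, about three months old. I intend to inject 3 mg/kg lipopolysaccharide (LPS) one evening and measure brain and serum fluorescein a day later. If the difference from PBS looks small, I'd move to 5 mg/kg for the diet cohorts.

I would change your fallback. In C57BL/6 mice, going from 3 to 5 mg/kg can take you straight from a faint signal to dead animals. Giving 2 mg/kg two evenings running produces leak in young males, seemingly with few losses, so try that in your females. Labs don't all get the same result, so compare the schedules with your own LPS lot first.

Take a few mice on the control diet, with approved humane endpoints in place. Give one group your 3 mg/kg and another two 2 mg/kg doses, 24 hours apart. Inject intraperitoneally, an hour after the lights go out, and run PBS controls for both schedules. A day after the last injection, record survival and run your assay on perfused brain, dividing fluorescein per gram by fluorescein per microliter of serum.

If neither separates from PBS, look at the room lighting, LPS potency and assay before altering doses. If your original dose gives clear leak and the mice survive, stay with it. If only the two-evening schedule manages that, use it for both diets.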